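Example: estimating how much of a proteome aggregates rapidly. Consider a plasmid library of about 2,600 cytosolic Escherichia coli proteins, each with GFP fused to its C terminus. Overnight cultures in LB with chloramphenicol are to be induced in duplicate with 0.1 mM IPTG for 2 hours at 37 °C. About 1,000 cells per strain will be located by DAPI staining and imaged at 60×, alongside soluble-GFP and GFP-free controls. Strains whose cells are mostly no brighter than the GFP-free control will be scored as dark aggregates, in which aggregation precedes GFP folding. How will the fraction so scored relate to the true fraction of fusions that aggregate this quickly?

My first concern is that darkness could also mean too little protein, through poor expression or degradation. How scarce would a fusion have to be? Induced plasmid expression typically gives, roughly, tens of thousands of copies per cell or more, while microscopy can distinguish roughly hundreds to a thousand GFP molecules from autofluorescence. A soluble fusion must therefore fall short by one or two orders of magnitude. These are native cytosolic proteins in their own host, sharing a vector's expression signals, so natural scarcity is largely irrelevant. Some constructs will fail, but probably a minority of the dark class.

Next I consider whether the handling suppresses fluorescence. Chloramphenicol inhibits translation, but the plasmid confers resistance. LB adds background, which washing reduces and the GFP-free control captures. DAPI is spectrally separable and finds cells regardless of their GFP. IPTG works poorly in saturated cultures, so I would dilute into fresh, aerated medium, where two hours allows adequate maturation. The soluble-GFP control would expose any general failure here.

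There is also an opposing error, because a rapidly aggregating fusion may let enough GFP fold to exceed background. That should mainly affect borderline cases, since early aggregation strongly suppresses fluorescence.

I expect the scored fraction to approximate the true fraction reasonably well, probably with a small overestimate from failed expression. Anti-GFP blots of soluble and pellet fractions from a sample of dark strains would quantify that correction. The estimate applies to overexpressed fusions under these conditions, rather than to proteins at native abundance.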